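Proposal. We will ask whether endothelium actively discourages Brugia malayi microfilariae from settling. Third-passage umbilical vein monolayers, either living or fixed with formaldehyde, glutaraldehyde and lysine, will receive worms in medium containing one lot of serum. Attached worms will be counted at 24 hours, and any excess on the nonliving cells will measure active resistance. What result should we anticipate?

Review. The argument rests on a reference that is assumed to be passive, although preparing it is a substantial intervention. When such a reference drives the readout itself, its effect gets credited to the biology under study. Artificial saliva, used merely to carry extracts onto oral cell monolayers, can sharply raise the inflammatory signal IL-8 for unknown reasons, imitating or obscuring a response to the extract.

Your equivalent is the fixative. You may see tenfold or greater binding on fixed cells even if living cells resist nothing, and would then announce a defence that does not exist. Cross-linked or newly exposed binding sites might explain the rise, but neither is proven. Nor do all groups find it, so measure it locally.

Please describe fixation as a separate surface modification, and test resistance with unfixed, metabolically arrested cells. Apply sodium azide for two hours at 37°C, titrated to inactivate without stripping the monolayer, and rinse five times in warm PBS. Confirm arrest and confluence at both ends of the incubation, along with normal worm movement. I would expect counts near those on live cells. An excess found only in fixed wells should be attributed to fixation chemistry.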